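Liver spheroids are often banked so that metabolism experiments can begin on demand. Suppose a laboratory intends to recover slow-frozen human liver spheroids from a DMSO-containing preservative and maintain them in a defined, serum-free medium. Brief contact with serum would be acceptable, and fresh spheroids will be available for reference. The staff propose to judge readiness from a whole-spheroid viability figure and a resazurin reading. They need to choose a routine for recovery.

Neither reading reveals where cells have died, and resazurin cannot tell fewer living cells from quieter ones. Cartilage shows why this matters. Human cartilage microtissues moved directly from the thawed vial to serum-free medium suffer surface cell death and reduced metabolism while their overall viability stays fairly high. They later fuse with persistent seams deficient in glycosaminoglycan. Lowering serum in stages brings their viability to almost 100%.

Liver spheroids may share this vulnerability, and the precaution costs only minutes. Thaw at 37 °C and keep every solution at that temperature. Rinse each millilitre of thawed material in 10 mL of DMSO-free medium with 90% fetal bovine serum. Follow with five minutes at 50% serum, five minutes at 10%, and a wash into the defined medium.

To learn whether liver benefits, examine washed, directly transferred and never-frozen spheroids by confocal live/dead imaging, using ethanol-killed spheroids to confirm the stain. Inspect the outer layer especially. Adopt the staged routine unless direct transfer proves to match the never-frozen reference.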